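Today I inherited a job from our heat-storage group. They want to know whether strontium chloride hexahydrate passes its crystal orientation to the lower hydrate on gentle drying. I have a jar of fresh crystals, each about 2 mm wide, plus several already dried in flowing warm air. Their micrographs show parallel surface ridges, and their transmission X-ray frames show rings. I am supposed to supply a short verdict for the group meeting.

A hydrate crystal's surface and core can dry by different routes, and transmitted X-rays mostly report the core. In millimetre gypsum, confined water apparently dissolves and regrows the interior at random, while micrometre grains stay oriented. So I cannot settle this from either the ridges or the rings.

My priority is to powder some fresh crystals first and only then dry them, alongside whole ones. I will confirm the hydrate stage by weighing and keep everything under dry nitrogen. I will load the TEM grids dry, since ethanol could alter this salt.

Then I need rapid electron diffraction from several spots on several grains. If a once-single grain is now porous but diffracts as one crystal, that favours inheritance. I must index everything, because the vacuum or beam could remove more water.

For the whole crystals, I will obtain pole figures and look inside a partly dried one for liquid pockets.

I am borrowing an explanation from gypsum that may not transfer, so my verdict will wait for these checks.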